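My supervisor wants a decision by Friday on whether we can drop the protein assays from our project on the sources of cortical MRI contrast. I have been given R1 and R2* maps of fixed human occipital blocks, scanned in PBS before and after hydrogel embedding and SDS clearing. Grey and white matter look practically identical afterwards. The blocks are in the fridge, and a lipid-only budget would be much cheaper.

Most people would calculate the loss in PBS, find it nearly total, and cancel the assays. But these blocks may have swollen up to threefold, watering down any protein contrast. I will first equilibrate them in 47.5% 2,2′-thiodiethanol (TDE), verify that their original volumes are restored, and rescan with a solvent vial. Then I will compare 1 − C(after)/C(baseline) between media, where C is white minus grey for each rate. Recovery is poorly established and could partly reflect TDE itself, but if contrast returns, I cannot dismiss protein. Meanwhile, the assays stay.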